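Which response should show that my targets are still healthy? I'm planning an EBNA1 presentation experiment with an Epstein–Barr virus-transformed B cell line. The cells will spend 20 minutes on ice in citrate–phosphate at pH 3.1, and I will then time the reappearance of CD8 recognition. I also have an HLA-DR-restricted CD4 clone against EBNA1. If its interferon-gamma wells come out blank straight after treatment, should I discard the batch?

Blank CD4 wells are no reason to discard it. In these B cell lines, that acid exposure strips recognisable epitopes from class II along with class I, and the cells survive and present again. Your rule would reject a successful strip.

Measure health with a viability dye. Neutralise with excess medium, wash, fix one sample immediately and reculture the remainder beside mock-treated cells. Fix more samples over several days and test both clones, using antigen-negative targets for background. Keep the batch if the cells live and recognition disappears and then returns.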